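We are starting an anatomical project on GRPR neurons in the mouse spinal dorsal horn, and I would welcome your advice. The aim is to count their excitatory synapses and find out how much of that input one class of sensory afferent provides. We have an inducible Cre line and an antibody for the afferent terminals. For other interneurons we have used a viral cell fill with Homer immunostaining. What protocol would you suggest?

Make one important change by adding a Cre-dependent PSD95-tagRFP virus to your fill and counting its puncta. Homer is faint or undetectable at many excitatory synapses on this population. The problem is easily overlooked, because nearby synapses look excellent and the cells have normal Homer1 mRNA levels. Your usual protocol would give low totals, and would distort the afferent's share if the missed synapses favour certain sources.

**Begin with the surgery.** Inject 300 nl per lumbar site at 30–40 nl/min, 400 µm from the midline and 300 µm down. That volume should carry roughly 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP plus 2.6 × 10⁸ of AAV8-CAG-flex-GFP. Induce with tamoxifen four to five days afterwards.

**Prepare the tissue at about 18 days.** Fix by perfusion with 4% formaldehyde and cut at 60 µm. Immunolabel GFP and your afferent marker in colours other than red, with Homer on some sections. Use a 63×/1.4 objective and 0.3–0.5 µm spacing, ideally with Airyscan.

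**Choose synapses without seeing the afferents.** Some cells take up only one virus, so restrict yourself to dendrites showing both labels, and include shafts as well as spines. Where they intermingle, overlay a 3 µm grid and take one punctum per square by a consistent rule. Aim for 100 or more per region, in several regions and sections from each animal. Per-cell totals need sparser labelling and reconstruction.

**Calculate the share.** Turn on the afferent channel and divide contacted puncta by selected puncta. Sampling only the termination band exaggerates the overall contribution, so call that figure band-specific or scale it by the proportion of all the cells' puncta in the band.

**Test the labelling.** Look for tagRFP in most spines, and record how often it occurs without Homer. The tag may not capture everything, and overexpression can affect synapse size and number, so confirm glutamatergic partners and compare spine density against mice given the fill alone.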